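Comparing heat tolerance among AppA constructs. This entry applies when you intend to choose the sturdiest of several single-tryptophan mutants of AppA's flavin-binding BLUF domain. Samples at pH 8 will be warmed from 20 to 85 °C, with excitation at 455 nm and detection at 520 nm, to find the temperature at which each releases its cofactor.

1. Keep the planned wavelengths and use ordinary buffer blanks. This domain emits substantially near 345 nm even without tryptophan when excited at 295 nm, which complicates claims about one residue. Your 455 nm light excites the flavin, so no tryptophan-free control is needed.
2. Match concentrations, illumination and heating rates, because each can affect the apparent transition.
3. Subtract buffer and fit sloping baselines on both sides of the transition, because flavin brightness itself varies with temperature.
4. Compare the midpoints and choose the mutant with the highest, since it retains its flavin best during heating.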